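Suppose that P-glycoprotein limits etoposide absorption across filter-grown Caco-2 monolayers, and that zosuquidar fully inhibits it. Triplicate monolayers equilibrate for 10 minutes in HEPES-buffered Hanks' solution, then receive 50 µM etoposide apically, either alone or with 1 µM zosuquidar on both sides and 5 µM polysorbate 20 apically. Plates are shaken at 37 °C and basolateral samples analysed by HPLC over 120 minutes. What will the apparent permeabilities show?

HPLC measures the etoposide reaching the basolateral chamber, whatever route it took. Polysorbate and zosuquidar should separate from it chromatographically, so the main question is whether treatment could increase passage even if the pump played no part.

A leaky monolayer would do that. Etoposide crosses slowly, so modest junctional damage could mimic inhibition. However, 5 µM polysorbate 20 is only about 6 µg/mL, or 0.0006%. That is roughly a tenth of its critical micelle concentration and far below the levels, generally hundreds of micromolar or more, that damage Caco-2 monolayers over two hours. Zosuquidar at 1 µM is an ordinary inhibitory dose and is not expected to open junctions. Without pump involvement, the two groups should therefore look much alike. Electrical resistance or a paracellular marker would document integrity, but there is little reason to expect a leak.

The signal could instead be hidden if detergent trapped etoposide or plastic removed the inhibitor. There are essentially no micelles at this concentration, and etoposide outnumbers the detergent tenfold, so trapping is negligible. Some zosuquidar will adsorb, but 1 µM on both sides leaves a wide margin over its nanomolar potency.

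The treated monolayers should show a higher apical-to-basolateral apparent permeability than those given etoposide alone, with a steeper, approximately linear accumulation after any brief lag. A rough expectation is a two- to fourfold rise from a baseline of around 10⁻⁶ cm/s or somewhat less, depending on pump expression. The increase is reasonably attributed to loss of P-glycoprotein efflux, although permeability will remain modest because etoposide diffuses poorly and other transporters may still act. With the pump already fully inhibited, polysorbate should add little, and this two-group comparison would not measure its separate contribution.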